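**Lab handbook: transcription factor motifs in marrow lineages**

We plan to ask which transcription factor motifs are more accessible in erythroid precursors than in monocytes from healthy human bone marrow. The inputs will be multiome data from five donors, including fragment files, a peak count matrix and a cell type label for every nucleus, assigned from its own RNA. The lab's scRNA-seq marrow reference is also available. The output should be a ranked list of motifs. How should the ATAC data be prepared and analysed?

Use the peak matrix as usual. Peaks are at a disadvantage when RNA labels are being transferred to ATAC cells through a multiome bridge. In healthy human marrow, they then misclassify broad types more often than gene activity (accessibility pooled by gene), in both Seurat and partial least squares. Here every nucleus has a label from its own RNA, so no such transfer takes place.

1. **Keep the supplied labels.** They define the groups without relying on the accessibility values that we want to compare.
2. **Filter on ATAC quality.** Check fragment counts and transcription start site enrichment, and remove likely doublets. A nucleus with good RNA can still have poor chromatin data.
3. **Count all donors against one peak set.** If the supplied peaks differ between samples, merge them and recount, so that each feature covers the same interval everywhere.
4. **Scan the peak sequences for motifs.** Use one motif collection and the genome build used for alignment. Motifs lie within particular regulatory elements, and pooling by gene would discard the information about which elements are open.
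5. **Compute motif accessibility for each nucleus.** Use chromVAR with background peaks matched for GC content and average accessibility, since both can bias raw scores.
6. **Average scores by donor and cell type.** Compare erythroid precursors with monocytes within each donor, because nuclei from one person are not independent biological replicates.
7. **Rank motifs by the size and consistency of the difference.** Correct any significance tests for the number of motifs examined, to limit false discoveries.
8. **Report similar motifs as families.** Related factors often recognize nearly identical sites, so a motif score seldom identifies a single protein.

Run the whole analysis on peaks, with the RNA labels already supplied.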